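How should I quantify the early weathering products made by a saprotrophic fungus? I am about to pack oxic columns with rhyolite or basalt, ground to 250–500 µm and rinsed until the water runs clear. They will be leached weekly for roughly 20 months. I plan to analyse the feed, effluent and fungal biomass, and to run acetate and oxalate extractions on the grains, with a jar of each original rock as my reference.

Find out whether the yield of your prepared rock falls with leaching before you subtract anything. Extract triplicates of each rock, with reagent blanks, before the run, after the first few months and at the end.

Expect a fall. Both rocks at this grain size yield more when fresh than after some 20 months in oxic columns, with or without organisms, and glass-rich basalt loses most. Rinsing does not stop this, so subtracting the jar gives negative amounts of product. Skipping the subtraction is no solution, as the reagents also dissolve original material. The extracts are typically about tenfold larger than effluent and biomass together, so even a modest baseline error is serious.

Set up replicated fungus-free columns now, on the same weekly schedule, and keep the extraction identical throughout. One usable recipe takes 1 g of rock, shaken at room temperature for 60 minutes in 40 mL of 0.2 M ammonium acetate at pH 4.5. The pellet is then shaken for 2 hours, also at room temperature, in 40 mL of 0.2 M ammonium oxalate at pH 3.0. Spin each extract for 20 minutes at 4700 rpm and pass it through a 0.45 µm filter.

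Where yields go down, the jar is not a fixed baseline. I would start by trying fungal minus fungus-free columns of equal age, with the uncertainty taken from replicate columns. That describes the fungus's relative effect, without measuring how much mineral formed.

Where yields stay flat or go up, fresh products may be offsetting a loss. Describe the difference from the jar as a net change in extractability, unless you can show that the original contribution is constant or negligible.

In both cases, give cumulative effluent plus biomass uptake, less inputs, as a separate lower bound on release. Publish the extracts as acetate-extractable and oxalate-extractable pools, and claim secondary phases only with independent support, such as examination of the grain surfaces.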